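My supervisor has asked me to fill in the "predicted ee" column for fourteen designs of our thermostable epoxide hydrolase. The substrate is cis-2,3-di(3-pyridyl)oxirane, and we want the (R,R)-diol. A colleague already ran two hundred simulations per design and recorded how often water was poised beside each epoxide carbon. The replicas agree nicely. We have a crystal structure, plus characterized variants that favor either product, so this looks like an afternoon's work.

On reflection, agreement only shows precision. Both carbons bear aromatic rings, so these proportions may not even give me the sign. Simulated water stays beyond roughly 2.8 Å, missing the clashes and conjugation at the transition state, near 2.4 Å.

I'll cut out 300–350 atoms around the substrate, locate both transition states with B3LYP-D3(BJ), and enter tanh(ΔΔE/2RT), taking ΔΔE as unwanted minus wanted. Since validation is sparse, I must first recover our characterized variants' opposite preferences. Gaps smaller than my errors there will be marked as ties. I'd better ask for more time.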